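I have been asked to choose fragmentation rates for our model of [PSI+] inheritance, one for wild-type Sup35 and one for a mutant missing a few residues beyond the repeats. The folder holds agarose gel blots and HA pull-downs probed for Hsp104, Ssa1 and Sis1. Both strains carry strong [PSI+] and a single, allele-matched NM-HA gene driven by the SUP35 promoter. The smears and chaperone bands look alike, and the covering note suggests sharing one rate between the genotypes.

A shared rate would assert that the mutation leaves fragmentation alone. Can these blots tell me that? Every sample contains NM-HA, which enters the aggregates and can cancel a mutant's size shift, even as a matched single copy under the native promoter. It might recruit chaperones more readily, though that is unproven. I could end up modelling a mutant whose defect the tracer has covered up, so the rates must wait for the following work.

1. Above all, I need both genotypes without any tracer. I will match Sup35 levels and compare them by semi-denaturing agarose electrophoresis, detecting Sup35 itself. This pair decides whether size changes.

2. The pull-downs need a handle, so I will use full-length Sup35 of each genotype with HA between M and C.

3. I will run those strains beside the tracer-free pair and accept them only if any shift keeps its direction and approximate size.

4. I will heat lysate aliquots in SDS at 53°C and 100°C. The signal entering an SDS-polyacrylamide gel at the lower temperature, divided by that at the higher, gives the soluble fraction, s. Binding is then co-captured chaperone / [captured Sup35 × (1 − s)], which expresses it per aggregated protein.

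5. If the shift is slight or absent, I will deplete seeds in tracer-free cells with 3 mM guanidine hydrochloride for about 12 hours, stopping before curing, then wash and count seeds during recovery. Steady-state counts could miss a defect, while a weakened Hsp104 allele could magnify it.

Provided conversion is unchanged, slower recovery with larger aggregates and more soluble Sup35 would justify a lower mutant rate. If the tracer-free strains agree throughout, a shared rate is reasonable. That could well happen, since masking is known for only one deletion, prion variant and background. Today I will mark the mutant's rate as undetermined and request the strains.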